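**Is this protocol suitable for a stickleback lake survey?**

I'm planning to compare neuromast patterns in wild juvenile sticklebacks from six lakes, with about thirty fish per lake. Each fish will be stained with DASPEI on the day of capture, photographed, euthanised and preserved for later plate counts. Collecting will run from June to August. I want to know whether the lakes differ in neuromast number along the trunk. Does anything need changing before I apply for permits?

**Best answer**

Your staining plan is fine. The circumstance to watch for with DASPEI is staining the same developing stickleback again and again, which can make its neuromasts label unreliably. That warning comes from informal experience, and results aren't uniform across labs. Someone tracking individuals should check it by comparing restained fish with stage-matched siblings that have never had the dye.

Your fish are stained on the day they are caught and then preserved, so every count comes from a first exposure. The survey lasts all summer, but no animal builds up a staining history. A single stain shows neuromasts clearly enough to score by body segment, and you have no need for a restaining pilot or extra cohorts.

I would run it in the ordinary way:

1. Hold the fish in cool, aerated water, and keep the time between capture and staining similar among lakes.
2. Prepare 0.025% DASPEI in zebrafish embryo medium and protect it from light.
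3. Stain each fish for 15 minutes, then rinse it in clean medium.
4. Anaesthetise it and photograph the same flank each time, with consistent magnification and exposure. Do this while the fish is alive, because DASPEI labels living cells.
5. Record its lake, date and standard length, then euthanise and preserve it under an identifier that links it to its photographs.
6. Count neuromasts segment by segment, ideally without knowing which lake each image came from.
7. Compare counts among lakes with body length as a covariate, since juveniles add neuromasts as they grow. Aim for overlapping size ranges when you collect.

Each fish then provides one neuromast record that you can pair with its later plate count. Submit the permit application with the protocol you have described.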